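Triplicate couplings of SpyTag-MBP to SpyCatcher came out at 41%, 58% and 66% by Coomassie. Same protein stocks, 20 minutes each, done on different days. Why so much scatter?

My best bet is that 20 minutes catches the reaction partway, where daily differences in conditions show most, with gel measurement adding to the spread. For an equimolar second-order reaction, going from 41% to 66% takes nearly a threefold change in rate or time, so a minute's sloppy timing can't explain it alone.

Look first at temperature and how you stop the reaction. Tubes straight off ice couple more slowly, and samples waiting on the bench or on ice keep reacting. Equilibrate everything in a block at 25 °C, use one batch of buffer since the rate depends on pH, and stop by adding SDS buffer and immediately heating at 95 °C for five minutes. Then run the gel straight away, as coupling may continue in stored boiled samples, possibly because some SpyCatcher refolds. Suspect this if you saved yours for one gel and the oldest read highest.

Next comes densitometry, where destaining, background subtraction and saturated bands can easily shift the answer by ten points. Load about 1 to 2 µg and calculate conversion within each lane, as product over product plus remaining limiting partner, dividing each intensity by its molecular weight. The MBP bands are usually easier to measure than the small, fainter SpyCatcher band.

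The third candidate is how much active protein goes in. Mix and spin thawed stocks, pipette at least 2 µL and freeze single-use aliquots. If the yields fell in date order on freshly run gels, suspect stocks deteriorating through freeze-thawing or tag clipping.

The quickest check is to requantify your existing images with identical settings. If they now agree, it was the measurement. Rerunning leftover boiled samples gives only upper bounds on the 20-minute yields. If the scatter remains, set up three reactions side by side with 10 µM SpyTag-MBP and 15 µM SpyCatcher, sampling at 20 minutes, two hours and overnight, and running each set fresh. Tight triplicates point to differences between days, while a plateau well below 80 to 90% suggests a wrong concentration or unreactive protein, so remeasure the stocks and repurify if needed.

If you just need reproducible conjugate, keep that excess and use the first time point that reaches the plateau.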